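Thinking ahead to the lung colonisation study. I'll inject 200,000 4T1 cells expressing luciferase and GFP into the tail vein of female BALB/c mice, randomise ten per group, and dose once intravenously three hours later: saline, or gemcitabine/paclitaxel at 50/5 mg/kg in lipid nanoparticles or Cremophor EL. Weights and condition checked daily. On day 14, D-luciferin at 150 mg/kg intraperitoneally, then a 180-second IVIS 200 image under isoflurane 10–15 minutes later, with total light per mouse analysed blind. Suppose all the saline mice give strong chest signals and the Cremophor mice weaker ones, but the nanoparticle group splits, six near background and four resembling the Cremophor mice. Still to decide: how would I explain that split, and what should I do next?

Luciferase light comes from living tumour cells and is partly absorbed and scattered on its way through the chest. Could that hide substantial tumours in six mice? Depth can shift the signal severalfold for one nodule, but tail vein injection seeds many sites across the lungs, and these white mice have similar chest walls. The saline and Cremophor groups show that lung disease is readily visible, and nothing about the nanoparticles should make a chest opaque two weeks later. Attenuation sets a detection limit, but it won't explain this split.

I would read it as a real difference in burden, with six mice having little or no lung tumour. Failed cell or luciferin injections would be very unlikely to fall six times in one randomised group and never in the others. At three hours, the drugs meet single cells and small clusters, few of which would found colonies anyway. If the nanoparticles kill enough of these, modest differences in seeding or delivered dose could leave some mice with almost no founders, while survivors in the others regrow for two weeks. Six of ten versus none of ten with Cremophor gives a two-sided Fisher's p of about 0.01.

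Next I'll collect lungs from all groups for nodule counts and histology, to distinguish clearance from microscopic residual disease, then repeat with longer follow-up. The working conclusion is that the nanoparticles suppress colonisation more often than the Cremophor formulation.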